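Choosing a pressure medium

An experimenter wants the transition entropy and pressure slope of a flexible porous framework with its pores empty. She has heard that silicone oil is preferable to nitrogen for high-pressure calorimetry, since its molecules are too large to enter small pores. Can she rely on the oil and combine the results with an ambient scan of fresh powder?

The reason to avoid gas is well illustrated by ZIF-4(Zn). Calorimetry in kilobar nitrogen leaves its transition about 50 K higher and its entropy change per total mass roughly tenfold lower. Prolonged runs below 350 K also yield a dense polymorph that normally needs over 620 K. Other flexible frameworks could share this susceptibility.

A non-penetrating fluid such as silicone oil AP 100 is a sensible starting choice, though staying outside the pores does not guarantee an unchanged sample. It earns trust through the same test as a gas. Record a wide ambient scan and a room-temperature diffraction pattern on either side of the complete protocol, and look for a moved or diminished peak or new reflections.

Any of these calls for separate datasets, a slope from pressurized points alone, and an entropy change reported per total and per active mass. The latter is a lower bound when diffraction leaves inactive material uncounted.

She should therefore start with oil, and include the fresh point only if the powder passes and that point lies on the pressurized trend.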